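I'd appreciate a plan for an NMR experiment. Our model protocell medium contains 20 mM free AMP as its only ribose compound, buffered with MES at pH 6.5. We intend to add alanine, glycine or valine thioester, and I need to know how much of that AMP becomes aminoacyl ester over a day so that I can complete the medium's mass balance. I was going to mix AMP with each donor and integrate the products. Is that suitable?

Free AMP is itself the substance you need to account for, so it is the correct acceptor.

AMP misleads when it is used to represent the end of an RNA chain. Its phosphate monoester suppresses acylation relative to RNA's singly charged diester, probably by raising the diol's pKa, and plain adenosine is then the better model. You are making no such extrapolation. Adenosine would overstate the ester in your medium, so proceed as you intended.

1. Prepare the medium with its usual 20 mM AMP, a little heavy water for the lock and an inert integration standard. Keep the salts and temperature unchanged so that the answer applies to your system.
2. Add each thioester at the dose you plan to use. If that is undecided, 200 mM donor in 0.5–1 M MES at room temperature is a reasonable start. Keep its amine free, because N-acylation blocks the reaction.
3. Set up one tube without donor and another without AMP. These help distinguish product peaks from impurities and donor breakdown.
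4. Collect quantitative proton spectra at intervals for at least a day. Check that the pH stays at 6.5, since both ester formation and survival depend on it.
5. Calculate the esterified fraction from H1′ integrals as (2′-ester + 3′-ester + bis-ester) / all AMP species. Multiply by 20 mM for your mass balance, and confirm against the standard that the total is conserved.
6. Run 2′-deoxy-AMP in parallel. It lacks the diol and should give almost no corresponding product.
7. Repeat with independent mixtures and report the spread. If no ester is visible, report your detection limit.

Expect small yields, and accept them as the answer for this medium. Reports from different labs are mixed, so try one pilot tube to see how much ester forms and how many scans you need.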